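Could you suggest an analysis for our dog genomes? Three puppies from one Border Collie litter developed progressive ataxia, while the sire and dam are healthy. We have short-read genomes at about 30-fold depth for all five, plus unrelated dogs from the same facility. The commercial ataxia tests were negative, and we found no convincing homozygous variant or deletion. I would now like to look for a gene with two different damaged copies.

A true carrier can come out of a variant caller labeled homozygous reference, particularly beside repeats, where polymerases slip and reads align ambiguously. Demanding a call in the sire and another in the dam therefore lets one error erase your gene.

Begin with the puppies alone. Across the entire annotation, find genes containing at least two rare heterozygous coding or splice-region variants common to all three. Only then mark each variant as seen in the sire, the dam, both or neither. Pairs split between the parents rank highest, but those involving "neither" stay in, since littermates are very unlikely to acquire the same mutation independently.

At those sites, examine every dog's reads regardless of quality scores, comparing alternate counts, coverage, strand balance and neighboring indels. A parent resembling the puppies probably transmitted the allele. Sparse reads settle nothing, and the same pattern throughout unrelated dogs points to an artifact. Drop a pair if reads clearly place both variants in one healthy parent, assuming full penetrance. Sanger-sequence the remaining candidates in all five animals before advising the breeder.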